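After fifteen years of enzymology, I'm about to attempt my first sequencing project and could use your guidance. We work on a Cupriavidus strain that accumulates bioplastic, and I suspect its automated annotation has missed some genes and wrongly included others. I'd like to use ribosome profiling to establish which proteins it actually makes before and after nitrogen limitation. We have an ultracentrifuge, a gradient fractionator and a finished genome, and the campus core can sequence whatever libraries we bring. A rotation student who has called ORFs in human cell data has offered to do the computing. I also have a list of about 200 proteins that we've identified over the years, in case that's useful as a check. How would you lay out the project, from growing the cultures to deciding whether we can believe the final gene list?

I'd run one pilot through to analysis, then collect three biological replicates before and after nitrogen limitation, each with matched RNA-seq. Choose the time points from ammonium and polymer measurements, sampling in exponential growth and a few hours after nitrogen runs out.

Harvesting matters most, because ribosomes move within seconds. Rapidly filter about 200 mL, scrape into liquid nitrogen and grind frozen with lysis buffer. Skip chloramphenicol pretreatment, which distorts profiles, and save some lysate for RNA-seq. Polymer granules inflate optical density, so spin them out and measure input by A260.

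Digest with micrococcal nuclease plus about 5 mM calcium, titrating until polysomes just collapse on a 10 to 50% sucrose gradient. Collect monosomes, gel-purify fragments of roughly 15 to 40 nucleotides, repair the ends with T4 polynucleotide kinase and use a small RNA library kit. Aim for 10 to 20 million non-rRNA reads per sample, letting the pilot show whether you need rRNA depletion. If possible, add a retapamulin-treated sample per condition to mark start codons, testing susceptibility first because Gram-negative efflux can defeat it. Onc112 is the alternative.

Have your student use a bacterial workflow such as HRIBO. Human tools often rely on triplet periodicity, which will be weak here, and some, notably Ribo-TISH, tend to report short fragments inside bacterial genes. Bacterial footprints are usually better positioned by their 3′ ends. Allow GTG and TTG starts.

Keep your 200 proteins out of the tuning and use them as a final test. Count one as recovered when its gene and a call share a stop codon and cover at least 70% of each other, since even a tiny fragment can share the stop. That cutoff is a convention, so also try 1% and 90%, and look for truncated calls if recovery drops steeply as you tighten it. You should recover nearly all those expected in these conditions, but they probably favor abundant proteins and say nothing about false positives. For those, run the caller on the RNA-seq as a rough negative control. Believe new genes that replicate, have footprints along their length and show a start peak or conservation, then confirm a subset by mass spectrometry or tagging. Label silent genes "not detected", and question their annotation only with further evidence, such as no homologs and a translated ORF on the opposite strand.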